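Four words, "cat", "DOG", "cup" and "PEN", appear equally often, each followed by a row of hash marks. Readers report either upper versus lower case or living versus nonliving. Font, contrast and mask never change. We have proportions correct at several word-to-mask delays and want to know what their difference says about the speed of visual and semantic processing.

Assume a reader either sees the word and answers correctly, or sees nothing and guesses. Let lowercase words be seen with probability a, uppercase words with probability b, and let c be the proportion of guesses that are "lower". Case accuracy is

P = [a + (1 − a)c + b + (1 − b)(1 − c)]/2.

Even guessing gives 0.5 + (a + b)/4. Subtracting leaves

gain = (c − 0.5)(b − a)/2.

Living and nonliving each contain one word of each case, so their visibilities are equal and their gain is zero. With hypothetical values a = 0.3, b = 0.7 and c = 1, case wins by ten points without any processing difference.

Calibrating pooled accuracy leaves b − a uncontrolled, and readers choose c. We must therefore shrink b − a directly. Run a present/absent pilot with half blanks, and calculate each word's d′ = z(hits) − z(false alarms) per reader at intermediate delays. Adjust individual contrasts and retest until the possible gain is small beside the expected effect, then use those settings in both tasks.

This account is simplified and little tested, so check whether errors cluster on poorly detected words.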